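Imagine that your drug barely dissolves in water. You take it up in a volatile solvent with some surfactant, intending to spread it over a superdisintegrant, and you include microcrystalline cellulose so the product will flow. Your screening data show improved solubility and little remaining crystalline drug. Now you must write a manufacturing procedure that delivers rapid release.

Those screening results cannot promise speed, because it also matters when the cellulose goes in. Dry it with the drug solution, and you may beat a simple dry blend or fall behind it. So start with only the superdisintegrant in the wet step, and add the cellulose after drying. That can roughly double early release even where more surfactant achieves nothing. It may not hold for your drug, as labs see different outcomes. Test early dissolution against both the dry blend and the same composition dried together, at matched granule size.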